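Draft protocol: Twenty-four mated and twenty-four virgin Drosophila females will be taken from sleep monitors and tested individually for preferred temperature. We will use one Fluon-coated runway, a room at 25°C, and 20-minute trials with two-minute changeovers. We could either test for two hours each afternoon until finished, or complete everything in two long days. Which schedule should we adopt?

Both schedules accept a per-subject wait that nobody has justified for this format. Repeated down a line of subjects, an unnecessary wait forces a choice between many sessions and very long ones, and either lets conditions change between measurements.

The afternoon option holds five flies a day and takes ten days. The alternative takes nearly nine hours daily, during which preference rises, so late females would read warm regardless of mating or sleep.

Choose the afternoons, but shorten the trial. Twenty minutes comes from group testing. One fly alone settles in about three, and waiting longer makes little apparent difference, although small differences haven't been excluded.

1. Equilibrate an 18–30°C gradient for about ten minutes.
2. Beforehand, compare 3, 10 and 20 minutes with about a dozen spare flies each. Lengthen the trial only if drift matters against your expected effect.
3. Leave each experimental female undisturbed for three minutes, then take one temperature reading where she sits.
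4. Retrieve her and recheck the gradient.
5. Alternate mated and virgin females, completing 24 in the same two-hour window on each of two afternoons.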